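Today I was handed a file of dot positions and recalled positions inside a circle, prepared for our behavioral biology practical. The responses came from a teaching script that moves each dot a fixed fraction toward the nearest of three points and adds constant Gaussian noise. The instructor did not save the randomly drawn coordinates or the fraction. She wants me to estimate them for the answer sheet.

My default would be a prototype fit, whose weakness is that I have to supply the number of attractors. With human responses, that can conceal extra regions and flatten extended ones into points. If the structure were unknown, I would want chains of reproductions and a density map, with any count qualified by exposure and smoothing.

But this file was generated with exactly three point attractors. The count and the form of the pull are known, so the ordinary fit matches the process. There is no further structure for chains to uncover.

I will model each response as r = (1 − w)x + wp plus noise, where x is the target, p is the nearest of three prototypes, and w is the shared fraction. I will minimize squared error over w and the six coordinates, using several starting values to avoid local minima. Then I will check the residuals for leftover patterns and bootstrap the trials for intervals. The three estimated positions and the fraction can go on the answer sheet.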